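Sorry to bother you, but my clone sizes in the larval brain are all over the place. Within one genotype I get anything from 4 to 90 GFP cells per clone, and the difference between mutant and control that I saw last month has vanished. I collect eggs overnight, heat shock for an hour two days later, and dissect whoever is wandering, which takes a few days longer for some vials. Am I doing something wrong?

Most likely your larvae just differ too much in age, which is easy to fix. An overnight collection spreads their age at heat shock by about 16 hours, and waiting for wandering gives some clones days longer to grow. If the mutants develop slowly, that extra time could hide a real growth defect.

For the next round, I'd do the following:

- Discard a one-hour prelay, then collect eggs for three to four hours on yeasted juice plates.
- Move 30 to 50 newly hatched larvae into each vial at 25°C, since crowding delays development.
- Heat shock 24 hours after hatching, close to your current timing, for an hour in a 37°C water bath. Shorten this if clones touch, because merged clones score as one large one.
- Dissect at a fixed interval, such as 72 hours after the shock, with controls alongside. If mutants still lag, add a set matched by developmental stage.

The other likely contributor is mixing clone types. In a type I lineage, labelling the neuroblast gives dozens of cells, whereas labelling a ganglion mother cell gives one or two. Intermediate progenitors in type II lineages give small clones of up to roughly ten cells, while type II neuroblast clones can exceed a hundred. Stain for Deadpan and Asense, and compare only clones containing one large neuroblast of the same type in the same region, leaving out the optic lobe. Type I neuroblasts have both markers, while type II lack Asense. Tally clones without a neuroblast separately, as losing it could be your phenotype.

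You can check this today by sorting your existing images by clone type. If the spread collapses, scoring was the main problem, whereas bigger clones in the late vials point to timing. Then score about ten brains per genotype blind, treating each brain as a replicate. If the difference stays absent in two well-staged crosses, last month's result probably reflected timing or chance.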